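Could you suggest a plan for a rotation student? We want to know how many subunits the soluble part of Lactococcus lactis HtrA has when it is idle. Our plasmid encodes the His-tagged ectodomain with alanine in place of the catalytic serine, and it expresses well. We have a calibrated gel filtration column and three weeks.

Have the student restore the serine first, because the alanine substitution can turn a monomeric HtrA into a hexamer. Washing out bound peptides would leave that substitution untested. Gram-positive ectodomains can survive purification while active, so prepare both versions identically and size them at equal concentrations without substrate. Base your answer on the wild type, once a gel shows that it is intact and digests β-casein. Accept a monomer if you find one, as these proteins need not be trimers. Evidence for the mutation effect is limited, and your paired runs will show whether it applies.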